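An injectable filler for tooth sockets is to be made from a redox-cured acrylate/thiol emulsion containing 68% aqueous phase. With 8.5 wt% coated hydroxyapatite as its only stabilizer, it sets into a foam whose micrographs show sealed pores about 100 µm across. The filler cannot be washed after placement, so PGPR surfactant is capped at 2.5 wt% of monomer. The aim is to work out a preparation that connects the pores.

Add the PGPR, diluted in an equal mass of the recipe's thiol, between the second and third of three water portions. This follows from how pores probably form. Each begins as a droplet, which particles must coat, and premixed surfactant can disrupt that coating. Finished shells, however, can exclude late surfactant and cure closed. Surfactant should therefore arrive after particles anchor, while water is still creating interface. Shake each portion in, since centrifugal mixing may fail. The mechanism is unproven and results vary between laboratories, so image all three timings at equal dose.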